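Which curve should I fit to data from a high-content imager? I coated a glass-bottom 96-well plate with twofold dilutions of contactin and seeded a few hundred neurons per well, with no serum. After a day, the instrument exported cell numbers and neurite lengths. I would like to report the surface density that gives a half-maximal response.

Glass supports attachment and outgrowth even in brief, sparse, serum-free cultures, seemingly via cell-derived proteins, so your fit could mostly describe background. This isn't seen everywhere, so check uncoated wells.

For a density curve, switch to hexagonal gold nanodot patterns with polyethylene glycol (PEG) covering the glass between them. Anchor contactin by its membrane-proximal end using a His tag and a nickel-chelating linker. Vary the spacing d in nanometers, which gives 1.155 × 10⁶/d² molecules/µm² at one per dot. Once PEG-only wells prove empty, fit each readout separately, allowing for thresholds.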